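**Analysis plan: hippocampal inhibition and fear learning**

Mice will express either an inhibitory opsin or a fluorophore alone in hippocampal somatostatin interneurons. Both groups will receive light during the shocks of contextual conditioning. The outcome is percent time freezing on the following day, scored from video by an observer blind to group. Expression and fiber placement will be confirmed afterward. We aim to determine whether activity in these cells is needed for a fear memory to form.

**Rationale.** Low freezing without light cannot settle this question. Principal cells released from inhibition during training probably enter the memory preferentially, and retrieving it may require the same release. We will therefore repeat the silencing at test. Because laboratories report mixed results, the experimenter must check whether reinstatement occurs here.

**Controls.** Before training, three minutes without light and three with light will screen for direct effects on freezing. An additional opsin group will receive shocks without light and should show no light-evoked rise later.

**Sessions.** About 24 hours after conditioning, each tethered mouse will enter the training context and a distinctly novel context in counterbalanced order, without shocks. Both are needed because somatostatin silencing can evoke freezing in new surroundings, whereas some manipulations may work only in the original ones. Each session will comprise two minutes OFF, three ON, and two OFF, with fibers, wavelength, and power unchanged from training. A laser-off test in the training context will follow to measure natural recall.

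**Primary measure.** For every mouse and context, we will calculate:

Change = percent freezing during ON − percent freezing during the first OFF period.

We will compare changes with those of identically shocked and illuminated fluorophore controls. Plots in 30-second bins will show whether freezing rises within about a minute and then reverses.

**Decision rules.**

- Poor natural recall with a reversible, pairing-dependent rise in either context will indicate a stored association that natural cues retrieve poorly. It will not establish memory for the context, because silencing could serve as a cue.
- A rise confined to the training context will suggest that retrieval requires state and context together. That context warrants caution, since natural recall can hide a rise and silencing can disturb recall.
- A rise without prior pairing will suggest a direct behavioral effect.
- Uniformly poor recall, with verified silencing and controls that learned, will be reported as consistent with impaired formation or consolidation, though not proof.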